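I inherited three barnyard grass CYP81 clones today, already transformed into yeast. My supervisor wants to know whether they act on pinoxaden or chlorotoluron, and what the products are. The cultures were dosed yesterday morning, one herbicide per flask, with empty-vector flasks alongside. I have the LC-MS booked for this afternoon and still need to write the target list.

Let me think about where each compound could be after a whole day. Both have an aryl methyl group, and hydroxylating it gives a primary alcohol. Unlike a phenol or secondary alcohol, that can continue through an aldehyde to an acid. Wouldn't yeast just reduce the aldehyde back? It can, but that exchange is reversible and acid formation effectively is not. If I list only alcohols, I could get a flat trace from a good enzyme.

Pinoxaden also loses its ester, so I calculate from [M+H]+ 317.186. Adding 15.995, 13.979 and 29.974 gives the alcohol at 333.181, aldehyde at 331.165 and acid at 347.160. I expect the acid, quite possibly alone, though the evidence behind that expectation is limited.

For chlorotoluron, 213.079 gives 229.074, 227.058 and 243.053. Its hydroxylated product can persist in such cultures, so both alcohol and acid stay in play. As the easier substrate, it doubles as my check that each enzyme works.

I'll inject the medium and look close to the baseline, because pinoxaden acid may be faint. I'll accept it only if it exceeds the empty-vector signal and its fragments, or a standard, confirm it.

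Suppose a clone oxidizes chlorotoluron but shows nothing with pinoxaden. I still have to try microsomes before calling it inactive, because cells can reveal one activity and miss another. Had I started with blank microsomes, I would equally need cultures. A disagreement means matching the doses and measuring uptake. Specific activities will need microsomes with quantified P450 anyway.

Next round, I'll take samples at 1, 3 and 6 hours to look for the alcohol, and give the alcohol to control yeast to see whether the host oxidizes it. For now, clone-dependent acid would support hydroxylation, leaving open what catalyzes the later steps and what builds up in the grass.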